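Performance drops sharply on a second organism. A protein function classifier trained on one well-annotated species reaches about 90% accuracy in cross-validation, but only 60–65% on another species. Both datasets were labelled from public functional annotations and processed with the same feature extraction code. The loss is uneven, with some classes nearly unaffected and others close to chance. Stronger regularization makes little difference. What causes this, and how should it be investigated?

The likeliest cause is that the 90% is optimistic. Random cross-validation puts paralogues and isoforms on both sides of a split, rewarding recognition of families. Conserved classes then transfer well, while divergent or lineage-specific ones collapse, and regularization cannot supply the missing examples.

Test this first by clustering the training proteins at about 30% identity with MMseqs2 and repeating cross-validation with whole clusters held out. Also plot accuracy in the second species against identity to the nearest training protein. If the grouped score falls towards 65% and errors concentrate among distant proteins, you have most of the explanation. The best remedy is training on several diverse species, ideally with protein language model embeddings.

The next suspect is that the labels are not equivalent. A well-studied species has many experimental annotations, whereas others rely on electronic transfer, often with shallower terms and gaps that get counted as negatives. Compare evidence codes by class, use the same ontology release and propagation rules, and rescore on curated proteins. Then read about 20 confident errors from each failing class. Frequent label disagreement between one-to-one orthologues suggests that the annotations need fixing. If the labels come from GO and the errors are one family that doesn't belong in its class, trace its term up to the class term and prune any wrongly linked branch in both datasets. A faulty is_a link passes evidence filters and mislabels more proteins in the species where that family is larger.

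Third, the inputs may differ despite identical code. Class proportions, amino acid composition and gene model quality all vary between species, and expression or interaction features transfer especially badly. Compare per-class AUROC and confusion matrices. If ranking remains good but the calls are wrong, adjust the priors or thresholds on a small labelled subset. If ranking is near chance even for close homologues with sound labels, look for truncated sequences and strongly shifted features, and remove those.

Run a best-hit BLAST or DIAMOND baseline alongside all this, since success where the classifier fails implicates the features or model. Judge fixes on a held-out species, or on untouched clusters from the second one. For classes that remain poor, use orthology-based annotation or withhold predictions until you can add curated examples.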